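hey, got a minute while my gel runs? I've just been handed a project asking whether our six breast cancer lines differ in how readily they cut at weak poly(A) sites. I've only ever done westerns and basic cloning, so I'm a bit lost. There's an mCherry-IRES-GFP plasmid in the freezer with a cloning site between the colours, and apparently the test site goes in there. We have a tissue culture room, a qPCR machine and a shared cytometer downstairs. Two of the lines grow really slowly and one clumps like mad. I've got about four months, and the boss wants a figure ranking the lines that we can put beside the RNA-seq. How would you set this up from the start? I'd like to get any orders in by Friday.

I'd integrate that reporter with piggyBac and use flow, because transient transfection can hide real differences between lines. Cleavage at the insert removes GFP, so lower GFP/mCherry means more cutting.

Sequence the plasmid now. By Friday, order a puromycin-selectable piggyBac vector, transposase plasmid, puromycin, transfection reagent, Accutase, cell strainers, a far-red viability dye and inserts: one strong site and three weak ones from your RNA-seq, with about 200 bases either side of cleavage. Get single-colour controls and check for a 561 nm laser.

Spend month one cloning, mycoplasma testing, running puromycin kill curves and expanding the slow lines. Then cotransfect reporter and transposase in 24-well plates, starting at 500 ng DNA, and electroporate any line that transfects poorly. Make three independent pools per construct, beginning with the no-insert control and one weak site. Select for two weeks, longer for slow lines, to clear free plasmid. For flow, strain the clumpy line and gate live, single, mCherry-positive cells.

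Normalise to each line's no-insert control, since IRES activity varies, and rank using pools as replicates. Integration doesn't guarantee a faithful ranking, so confirm by readthrough qPCR and compare with endogenous isoform ratios.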